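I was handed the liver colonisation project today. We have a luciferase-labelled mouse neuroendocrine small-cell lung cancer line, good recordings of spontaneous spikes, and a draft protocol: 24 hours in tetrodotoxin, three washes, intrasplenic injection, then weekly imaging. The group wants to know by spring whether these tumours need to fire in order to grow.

What will the cells be doing while the tumours form? The toxin will be gone, and after compensating for a day of silence they may fire more than controls. I could get bigger tumours and wrongly call firing protective. Hurrying the injection would probably just move the rebound into the mouse.

So I need inhibition that continues in the liver. Systemic tetrodotoxin is too toxic, so I'll express the chloride channel PSAM4-GlyR and give uPSEM817 at 0.3 mg/kg intraperitoneally, five days weekly. Our question is outgrowth, so dosing starts on day three. I'll cross channel or no channel with ligand or vehicle. Beforehand, I must confirm that the ligand silences our line, and tighten the schedule if withdrawal causes overshoot.

Meanwhile, I'll compare colonies under vehicle, continuous 1 µM tetrodotoxin and washout, alongside non-excitable cells, and track phospho-CREB before, during and after block. The animal evidence is thin, so a pilot will set group sizes. Slower growth confined to the channel-plus-ligand group would answer our question.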